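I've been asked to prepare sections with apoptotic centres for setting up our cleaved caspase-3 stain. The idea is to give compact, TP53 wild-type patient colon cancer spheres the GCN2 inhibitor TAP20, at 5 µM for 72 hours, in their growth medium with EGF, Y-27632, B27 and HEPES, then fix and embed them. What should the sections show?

I'd be trying to provoke death while supplying something meant to prevent it. When the protection wins, even a good detector has nothing to detect.

So with Y-27632 there, treated cores may stain no more than untreated ones, and I might discard a sound antibody. This supplement can cancel the core apoptosis that GCN2 inhibition otherwise produces in fully fed spheres with functional TP53. Labs' experiences differ, so I'll check before making blocks.

After three days of formation, I'll wash the spheres and set up drug and vehicle, both with and without Y-27632, confirming that withdrawal alone is harmless. Live/dead staining at 72 hours will give me an independent reading. If nothing dies, I'll test for blockade of starvation-induced ATF4, since glutamine restriction is no dependable way to force killing. If TAP20 kills cores only without Y-27632, I'll embed that arm and its vehicle.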